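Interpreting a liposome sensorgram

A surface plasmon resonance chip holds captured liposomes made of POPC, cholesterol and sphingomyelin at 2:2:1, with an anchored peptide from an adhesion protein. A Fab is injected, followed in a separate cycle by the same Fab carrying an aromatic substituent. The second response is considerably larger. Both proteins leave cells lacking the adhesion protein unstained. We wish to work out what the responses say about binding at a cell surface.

The instrument detects mass wherever it binds, so approximately

R = R(epitope) + R(lipid).

Negative cells suggest that R(lipid) is negligible, but that probably reflects their carbohydrate coat. Liposomes have none, and cholesterol favors adsorption of aromatic conjugates. Reading R as R(epitope) can therefore exaggerate targeting. Subtracting a blank is not necessarily enough, because adsorption also concentrates Fab beside its epitope.

It follows that we should suppress the lipid term physically, with a hydrated polymer. Including x mol% DSPE-PEG2000 leaves 0.4(100−x) mol% each for POPC and cholesterol, and 0.2(100−x) for sphingomyelin.

To find x, omit the peptide, making R(epitope) zero. Vary x from 0 to 5, inject the conjugate at its highest working concentration, and normalize responses to captured lipid. Take the smallest x that gives the parent Fab's baseline, expecting roughly 3. Then restore the peptide. Any response should now vanish when its critical residues become alanine.

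This estimate is borrowed from sparse vesicle evidence. Check that coated liposomes still load onto the chip, and measure cellular affinity separately.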